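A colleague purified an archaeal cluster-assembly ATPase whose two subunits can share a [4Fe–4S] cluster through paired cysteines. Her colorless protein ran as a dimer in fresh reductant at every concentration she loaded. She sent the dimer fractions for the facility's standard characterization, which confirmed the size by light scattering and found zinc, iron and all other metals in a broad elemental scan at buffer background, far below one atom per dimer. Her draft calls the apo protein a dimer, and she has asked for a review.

Her assignment is reasonable, and she can keep it. The question to ask of any colorless dimer with a shared cysteine site is whether a metal acquired during preparation is sitting where the cluster belongs. Zinc gives no visible color and can stay bound in reductant, so it can make a monomeric protein appear to be a preformed pair. When metal content is unknown, or high enough to fill the site, that possibility calls for exhaustive chelation, a ligand mutant and reloading with cluster.

Here the elemental scan was performed on the very fractions that were sized. Bridging the whole population would take at least one metal ion per dimer, and those fractions contain nowhere near that much. A chelator would have nothing relevant to remove. Fresh reductant also argues against disulfides, leaving an ordinary protein interface as the natural explanation. Many proteins have one.

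I would have her present the chromatogram, spectrum and metal analysis together, give the concentration range, and specify that the conclusion applies to purified protein. She can then move on to loading the dimer with cluster.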